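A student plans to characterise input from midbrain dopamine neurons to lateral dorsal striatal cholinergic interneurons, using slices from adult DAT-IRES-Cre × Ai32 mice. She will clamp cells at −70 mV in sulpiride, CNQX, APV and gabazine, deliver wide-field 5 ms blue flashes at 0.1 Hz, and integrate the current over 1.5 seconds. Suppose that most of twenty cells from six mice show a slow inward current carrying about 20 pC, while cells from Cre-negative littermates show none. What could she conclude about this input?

The first thing I'd weigh is which axons the light excites. Ai32 permanently labels any cell that has expressed Cre, and Cre-negative littermates exclude light artefacts without excluding off-target recombination. To change the interpretation, however, those other cells would need a projection dense enough to drive most interneurons sampled across six mice. DAT-IRES-Cre is quite selective, its few labelled populations outside the midbrain aren't substantial inputs to dorsal striatum, and nigral axons there are extremely dense. An unintended source is unlikely.

I'd also consider a relay through another neuron. Blocking AMPA, NMDA and GABA-A receptors removes the main routes, so direct action is likeliest, although nicotinic transmission remains and monosynaptic contact isn't proven.

She could reasonably conclude that activating dopamine neuron axons evokes a slow excitatory current in most lateral dorsal cholinergic interneurons, without requiring D2, ionotropic glutamate or GABA-A receptors. The 20 pC averages about 13 pA over the window, plausibly enough to speed firing in these tonically active cells. She can't yet name the transmitter, because these axons can release glutamate as well as dopamine. D1/D5 and group I metabotropic glutamate receptor antagonists would be the natural next step.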